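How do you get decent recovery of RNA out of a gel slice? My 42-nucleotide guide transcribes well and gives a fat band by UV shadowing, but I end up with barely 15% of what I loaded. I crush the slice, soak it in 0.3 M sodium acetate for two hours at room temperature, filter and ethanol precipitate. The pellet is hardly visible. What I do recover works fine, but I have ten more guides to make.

The two-hour soak is probably your biggest loss, followed by precipitating dilute RNA without carrier. Fixing both should bring a 42-mer to roughly 50 to 80% recovery from the band.

1. Cut the band tightly and keep UV shadowing to a few seconds to limit damage.
2. Crush it finely, for example by spinning it through a needle hole in a 0.5 mL tube nested inside a 1.5 mL tube.
3. Add two to three gel volumes of 0.3 M sodium acetate, pH 5.2, with 1 mM EDTA. Freeze on dry ice, thaw, and rotate overnight at 4 °C. Room temperature with 0.1% SDS also works.
4. Spin through a 0.45 µm cellulose acetate filter. Soak the pieces in fresh buffer for another hour and pool, since the wet gel retains plenty of RNA.
5. Add 20 µg of glycogen and three volumes of ethanol, mix thoroughly, and leave at −20 °C for at least an hour.
6. Spin at top speed for 30 minutes at 4 °C. Rinse gently with cold 80% ethanol, air dry briefly, and dissolve, washing down the tube wall as you do.

Try this on one guide first, keeping the gel pieces and ethanol supernatant. If another soak releases much more RNA, elution is still limiting. If chilling and respinning the supernatant with fresh carrier recovers more, precipitation is the problem, and a 3 kDa centrifugal concentrator gets around it. Electroelution is the fallback for stubborn slices.

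If you measured the input by A260 of the crude transcription, leftover NTPs inflated it, and your real recovery is better than 15%.

For the other ten, any that give a single clean band may not need a gel. DNase treatment and a silica column rated for small RNA are usually enough unless exact length matters.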